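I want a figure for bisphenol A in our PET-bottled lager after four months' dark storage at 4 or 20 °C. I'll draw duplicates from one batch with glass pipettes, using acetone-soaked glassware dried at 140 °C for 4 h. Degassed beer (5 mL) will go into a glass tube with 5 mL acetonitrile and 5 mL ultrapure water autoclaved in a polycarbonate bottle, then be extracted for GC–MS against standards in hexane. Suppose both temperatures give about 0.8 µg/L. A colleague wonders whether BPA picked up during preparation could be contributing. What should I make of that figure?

Your colleague's question is best answered by following what touches the sample. Glass pipettes and solvent-cleaned glassware should contribute little, but the water has been autoclaved in polycarbonate. That polymer is made from BPA, and hot water releases it through both leaching and hydrolysis, often more so as a bottle ages.

You add 5 mL of this water to 5 mL of beer, so just 0.8 µg/L in the water, or 4 ng per tube, would explain your entire result. As a rough estimate, autoclaving in polycarbonate can give tenths of a microgram to several micrograms per litre, which is ample. Your hexane standards never meet that water, so calibration will not remove its contribution, and duplicates will share it.

PET, meanwhile, is not made from BPA. Some could come from closures or brewery equipment, but migration during storage should generally be greater at 20 °C than at 4 °C. Equal results fit a constant addition during preparation, although they would also fit BPA present before bottling.

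I would not report 0.8 µg/L as the beer's concentration. Much or all of it probably comes from the water, and the true value cannot be recovered from these measurements alone. Run full procedural blanks comparing the autoclaved water with fresh ultrapure water collected in glass, including the acetonitrile in both. Then repeat the beer with water shown to be clean, ideally adding labelled BPA before extraction to correct for recovery. Report that result, or a value below your blank-based quantification limit.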